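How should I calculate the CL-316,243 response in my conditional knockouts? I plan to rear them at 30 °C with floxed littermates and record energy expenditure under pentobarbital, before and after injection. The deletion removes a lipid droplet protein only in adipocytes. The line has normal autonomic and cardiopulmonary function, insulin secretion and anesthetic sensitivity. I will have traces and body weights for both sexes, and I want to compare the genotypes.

A hasty calculation from the first few minutes could make a slow response look like a small one, so plot the full traces before summarizing them.

Your assay itself is suitable. Pentobarbital becomes a concern in mice with body-wide sympathetic loss, which can show a large deficit under anesthesia despite brown fat that tests normal. Your deletion is confined to adipocytes, and the systemic functions you list are normal, so you have no need to accept the movement and handling noise of awake recording.

Hold chamber temperature, dosing and handling the same for all animals. Wait for a stable baseline, inject CL and record through the plateau. Subtract each mouse's baseline from its mean expenditure over a window chosen in advance and used for every mouse. Analyze those increases by ANCOVA with genotype, sex and body weight, comparing genotypes within each sex. If you later want to claim a defect in brown adipocytes themselves, add respiration measurements on isolated cells.

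For this comparison, go ahead under pentobarbital as planned.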